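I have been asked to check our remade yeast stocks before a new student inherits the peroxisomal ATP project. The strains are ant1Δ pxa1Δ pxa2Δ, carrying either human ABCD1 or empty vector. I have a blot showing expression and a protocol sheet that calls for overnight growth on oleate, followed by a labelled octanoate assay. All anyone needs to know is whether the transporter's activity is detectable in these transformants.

The insert is ABCD1, which prefers chains longer than oleate, and that settles my choice of medium. I would worry if the culture fed the transporter one of its favoured substrates. That happens with ABCD2 and ABCD3, where oleoyl-CoA apparently competes with ATP and can make a working protein look dead. For those I would grow the cells on ethanol without fatty acids. The corresponding concern for ABCD1 would be added C22:0, and the sheet calls for none.

ABCD1 activity is readily seen after oleate growth, so I will follow the protocol as written. I will induce both strains side by side, wash them into saline without glucose, and give them 10 µM labelled octanoate for an hour at 28°C. Then I will add the labelled CO₂ to the acid-soluble products and divide by time and cell number.

A good stock should run at roughly three times the vector rate or more. If it does not, I will look at the construct, its localization and the assay reagents.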